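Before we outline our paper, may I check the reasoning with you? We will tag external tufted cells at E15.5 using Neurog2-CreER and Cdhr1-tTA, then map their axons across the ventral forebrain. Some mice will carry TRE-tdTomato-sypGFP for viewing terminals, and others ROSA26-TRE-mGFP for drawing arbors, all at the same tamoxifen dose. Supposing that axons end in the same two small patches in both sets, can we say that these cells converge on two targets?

Yes. A restricted map is suspect when it depends on one reporter that has never displayed the missing cells well. After early induction, for example, the tdTomato line hides most of the mitral pathway.

Your plan already includes mGFP, which reveals that pathway when it is tagged, and external tufted cells are bright with tdTomato. Matching maps can therefore be taken at face value.

Align both sets to the same landmarks, outline the patches in each animal, and present them together. Then report convergence on two targets.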